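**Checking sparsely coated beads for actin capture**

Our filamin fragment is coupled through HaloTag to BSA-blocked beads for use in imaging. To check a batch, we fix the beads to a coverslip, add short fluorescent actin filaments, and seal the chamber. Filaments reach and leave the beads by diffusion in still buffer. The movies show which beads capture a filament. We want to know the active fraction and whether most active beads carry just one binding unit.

The filaments come and go by diffusion, so nothing pulls on the protein. In a force assay, a bead may bind only once, probably because load tears an adsorbed molecule from the blocking layer. That is the reason for testing ligand-free beads with the full fusion and demanding repeated binding in trap work. Here there is no applied load, and a working molecule counts toward occupancy however it is attached. Score the beads in the ordinary way.

1. Image protein-free beads alongside the batch. These show whether actin sticks to the surface itself, and they set the dwell threshold that separates capture from a filament drifting past. Improve the blocking if their background is appreciable.

2. Count every bead with at least one clear capture as active. Requiring a second would discard real binders that happened to meet only one filament.

3. Film long enough to find nearly all binders. For a capture rate k and duration T, the probability of seeing nothing on an occupied bead is exp(−kT). A movie lasting 4/k misses about 2%.

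4. Divide active beads by all beads examined to obtain f. Include several fields, since a low fraction estimated from few beads is imprecise. Leave out clumps, where a capture cannot be assigned to one bead.

5. Adjust the protein dilution until f is about 0.1. Random loading gives a mean occupancy of λ = −ln(1 − f). The share of active beads with more than one unit is then 1 − λexp(−λ)/f, or about 5%.

6. Confirm that f increases with protein concentration, as it should if the fragment is responsible for capture.

Record f, the movie length and the predicted multiple occupancy on the batch sheet. Describe the result in binding units, because these counts cannot distinguish a monomer from an oligomer.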